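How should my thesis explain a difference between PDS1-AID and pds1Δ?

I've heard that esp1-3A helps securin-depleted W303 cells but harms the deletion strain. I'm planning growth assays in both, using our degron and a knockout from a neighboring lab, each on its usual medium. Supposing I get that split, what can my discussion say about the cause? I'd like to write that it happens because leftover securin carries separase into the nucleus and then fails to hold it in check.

Best answer: That sentence turns a possible mechanism into a fact. You have three claims to make, and they deserve different wording.

You can be firm about why the depleted cells are sick. In W303 at 25°C, they have too much separase activity. Extra ESP1 or ESP1-3D makes them worse, and esp1-3A partly rescues them, though not when CDC55 is deleted. Both alleles harm pds1Δ cells.

The way securin is removed is a likely reason for the disagreement, but it isn't established. Your strains will also differ in the tag, OsTIR1, auxin exposure and growth history, so plating each on its usual medium won't isolate it.

Why removal would matter is more open still. The remaining securin, roughly 10–20%, might be enough to import and activate separase without restraining it. Alternatively, permanent loss might allow adaptation or aneuploidy that acute loss does not.

Before writing, do the following:

1. Give the degron strain a centromeric wild-type ESP1 plasmid or empty vector, and grow both under selection.
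2. Spot ten-fold dilutions at 25°C on plates containing or lacking 500 µM indole-3-acetic acid.
3. If the added ESP1 hurts only on auxin, treat an allele that outgrows wild-type ESP1 there as probably less active, and one that does worse as probably more active. If it helps or has no effect, don't use that interpretation.
4. Put OsTIR1 into the knockout, then spot both backgrounds with your alleles side by side on the same auxin plates. This will settle whether the removal method matters, though not why.

If the control behaves as expected and the split survives step 4, write: "Securin-depleted cells are limited by excess separase activity, and the effect of esp1-3A depends on how securin is removed. Residual securin in the degron and adaptation in the deletion are possible explanations."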